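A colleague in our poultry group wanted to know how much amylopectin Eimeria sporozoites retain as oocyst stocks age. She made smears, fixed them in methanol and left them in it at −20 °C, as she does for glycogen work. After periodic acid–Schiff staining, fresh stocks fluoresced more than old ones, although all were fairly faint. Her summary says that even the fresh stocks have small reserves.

The ranking is plausible, but the claim of small reserves is premature. This methanol treatment suppresses amylopectin fluorescence in Toxoplasma cysts while sparing trends, and Eimeria may behave similarly. Its granules are also water-insoluble, so the glycogen precaution offers little.

She should prepare new smears, fix them for half an hour in 4% paraformaldehyde in phosphate-buffered saline, and refrigerate them in that buffer alone at 4 °C. Because the effect is unconfirmed in Eimeria, she should stain methanol-treated duplicates alongside, image them identically and keep the two sets of values apart.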